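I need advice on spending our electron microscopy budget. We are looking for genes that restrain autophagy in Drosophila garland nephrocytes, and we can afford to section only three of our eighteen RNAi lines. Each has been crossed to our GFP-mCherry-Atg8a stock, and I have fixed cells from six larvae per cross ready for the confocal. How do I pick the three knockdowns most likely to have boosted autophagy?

The customary choice would be the lines with the most red-only puncta, but in garland cells that could spend your budget on knockdowns that block autophagy. These cells seem to consume the reporter too rapidly to display large autophagosomes. It accumulates when the pathway stalls, which can give a spot detector more to find. The red signal is also erratic, possibly because freed mCherry aggregates.

**Your best candidates are the lines that lose the most whole-cell GFP.** Here is how I would find them.

1. Verify that the crosses share a driver, rearing temperature and number of UAS transgenes. A line that simply makes less reporter would otherwise top your ranking.
2. Process neutral, Tor and Atg5 RNAi controls alongside the candidates, repeating crosses if necessary. Use them to lock in settings that capture both the faintest and brightest cells.
3. Draw around each cell at its midplane and take its mean green intensity after background subtraction, without thresholding spots.
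4. Reduce each larva to one number using the same rule, such as averaging its three brightest representative cells.
5. Calculate relative GFP = larval mean / mean of neutral control larvae, and compare each line with the control using larvae as replicates.
6. Check that Tor falls below one and Atg5 rises above it. Experience with this assay is mixed across labs, so hold off booking if yours fail.
7. Rank the lines from lowest to highest, and shortlist those consistently below control.

Before committing, look for changes in cell size and cross the shortlist to plain GFP, which should stay unchanged. Atg5 co-knockdown should restore the reporter signal if autophagy caused its loss.

Send the best three remaining lines with a neutral control, and look for abundant autophagic vesicles. Stain siblings with Nile Red too, since lipid droplets are also electron-dense.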